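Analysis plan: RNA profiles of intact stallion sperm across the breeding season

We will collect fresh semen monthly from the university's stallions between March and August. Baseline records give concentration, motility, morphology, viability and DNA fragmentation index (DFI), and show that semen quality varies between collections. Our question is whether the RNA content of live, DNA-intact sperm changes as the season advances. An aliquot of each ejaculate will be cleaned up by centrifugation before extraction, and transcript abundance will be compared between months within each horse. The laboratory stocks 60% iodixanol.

The seasonal comparison depends on excluding damaged cells before extraction. Dead and DNA-fragmented sperm float on 40% iodixanol, as intact sperm do, so a band collected between 20% and 40% would contain both. A changing proportion of damaged cells could then be mistaken for a change within healthy ones. The two populations divide at about 30% (1.163 g/ml), and we will load the semen at that density.

1. We will combine stock and isotonic buffer at 2:1 for 40% iodixanol and at 1:2 for 20%.
2. Gel-free semen will be diluted 1:1 in warm extender, then mixed 1:1 with stock to reach 30%.
3. Each 15 ml tube will receive 2 ml of 40%, followed by 2 ml of semen mixture and 2 ml of 20%.
4. Tubes will be spun at 1,000 × g for 20 minutes at room temperature.
5. We will remove the surface band, which consists mainly of malformed sperm even though its DFI is low.
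6. Only the 20%/30% interface will go forward for extraction. The damaged cells on the cushion will be kept apart.

Support for this separation is limited to a few stallions in one laboratory, so we will first check it on a spare ejaculate. DFI, viability, motility and morphology will be measured in the input and every band. We will proceed if damage concentrates in the lowest band and the middle band improves on the input.

Recovery will be calculated as band volume times concentration, divided by total sperm loaded. We will budget for about half, or about a fifth from heavily fragmented samples, and prepare enough tubes to meet the extraction requirement.

Transcript abundance will then be modelled by month, accounting for stallion. We will report each preparation's final DFI and viability, and examine whether apparent seasonal effects track residual damage.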